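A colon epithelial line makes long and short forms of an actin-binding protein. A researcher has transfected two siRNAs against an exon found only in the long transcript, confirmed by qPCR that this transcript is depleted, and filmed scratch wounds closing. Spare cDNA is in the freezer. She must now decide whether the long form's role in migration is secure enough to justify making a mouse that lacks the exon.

The decision depends on what happened to the short form. Although it lacks the target sequence, it cannot be assumed to remain at 100%. An siRNA against one isoform often reproducibly raises or lowers the others, usually by less than it changes the target, and the direction depends on the siRNA. Slow closure could therefore reflect extra short form, which the mouse might not reproduce.

First, expand to four long-form siRNAs, tested separately, because two can agree on a phenotype that others fail to give. Include a non-targeting control, an independent control transfection to gauge noise, short-form siRNAs and a pool against both forms.

Second, and most importantly, measure both isoforms and a shared region for every siRNA, starting with the frozen cDNA. Express each relative to control as 2^(−ΔΔCt), where ΔΔCt is the reference-normalised Ct of the treated sample minus that of the control. Report the target level T, the sibling level S and the ratio shift T/S.

Third, complete three independent transfections. Accept sibling shifts that recur and exceed control variation. Check that the shared region approximates fT + (1 − f)S, where f is the long form's baseline fraction of the gene's transcripts.

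Fourth, keep siRNAs that lower the long form both absolutely and relative to the short form, even if the latter moves. Count roughly equal falls as whole-gene knockdown, which can miss an isoform-specific phenotype.

Finally, compare closure with T, S and T/S. The case for the mouse is strongest if the defect persists whichever way the short form moves and differs from the effect of short-form knockdown. Otherwise, sibling changes and off-target effects remain possible explanations.

The evidence for these shifts covers few genes, and their cause is unproven. Some siRNAs produce none, so only her own measurements can establish direction and size.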